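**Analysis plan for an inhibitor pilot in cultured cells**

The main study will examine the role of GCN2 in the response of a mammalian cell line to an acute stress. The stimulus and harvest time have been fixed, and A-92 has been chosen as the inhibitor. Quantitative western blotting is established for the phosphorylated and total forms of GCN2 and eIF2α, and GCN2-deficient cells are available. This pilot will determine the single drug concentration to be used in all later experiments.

**1. Judge inhibition by eIF2α Ser51 phosphorylation.** Persistent GCN2 Thr899 signal will never be grounds for rejecting a dose. A-92 can prevent substrate phosphorylation with little effect on autophosphorylation, so a Thr899 endpoint could label an effective treatment inactive. It would also favor high concentrations, and a severalfold excess may induce eIF2α phosphorylation by itself.

**2. Pair every condition.** Vehicle and twofold steps, initially spanning 1.25 to 20 µM, will be tested with and without the stimulus, using the intensity and timing of the main study. Unstimulated drug lanes are mandatory because they separate incomplete inhibition from phosphorylation caused by treatment.

**3. Measure each lane.** Blots will be probed for phospho-Ser51, total eIF2α and a loading control. R is defined as the phosphorylated signal over the total signal. Thr899 will document activation by the stimulus.

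**4. Compute the uninhibited fraction.** At each concentration, we will calculate:

F = (R[stress, A-92] − R[no stress, vehicle]) / (R[stress, vehicle] − R[no stress, vehicle])

**5. Apply the selection rule.** The working concentration will be the lowest at which F is close to zero and the drug alone does not lift R above baseline. An upturn at higher concentrations will be read as probable drug-induced stress. If the stimulus also recruits PERK, PKR or HRI, the target will instead be the level in stressed GCN2-deficient cells. If no concentration qualifies, we will report that.

**6. Validate locally.** Support for the divergence between the two sites is narrow, and laboratories disagree. We will record whether it occurs in our line and confirm that the selected dose resembles GCN2 deficiency in both Ser51 suppression and phenotype. A change of cell line or stimulus will require a new titration, and we will not assume that other inhibitors behave alike.

**7. Hold the dose fixed.** Remaining downstream effects will not prompt an increase, since some may not require GCN2.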